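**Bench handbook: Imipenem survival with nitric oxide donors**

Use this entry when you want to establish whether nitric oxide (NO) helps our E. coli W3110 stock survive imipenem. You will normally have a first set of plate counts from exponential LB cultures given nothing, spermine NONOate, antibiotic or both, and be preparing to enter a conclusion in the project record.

These counts arise from killing that apparently needs proton motive force, which LB helps cells retain under NO. Before recording "no protection," do the following.

1. Repeat growth and treatment in minimal salts with 0.4% glucose, keeping doses unchanged, because this can reveal hidden protection.
2. Run nonlethal CCCP, about 50 µM, with and without antibiotic, to confirm that depolarization protects.
3. Compare DiSC3(5) fluorescence after 15 minutes of NO with untreated and depolarized references in each medium, because partial depolarization may be insufficient.
4. Name the medium in your conclusion, since the answer may depend on it.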